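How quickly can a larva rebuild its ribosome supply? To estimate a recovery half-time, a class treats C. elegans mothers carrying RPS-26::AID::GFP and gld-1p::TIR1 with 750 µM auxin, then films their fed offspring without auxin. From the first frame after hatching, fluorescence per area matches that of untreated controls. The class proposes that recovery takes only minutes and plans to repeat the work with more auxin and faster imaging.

Matching traces arise when larvae hatch undepleted, which gld-1p can allow even at 1 mM auxin.

1. Is recovery therefore fast? These data cannot say, because a half-time requires an initial deficit.
2. What should change first? Switch to sun-1p::TIR1, active in germline and early embryo, and give mothers 250 µM IAA for 24 hours from L4 at 25°C.
3. What should follow? Expect roughly 10-15% less protein and slower growth, both recovering during L1. Evidence comparing drivers is thin, so confirm the deficit at hatching before fitting its decay.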